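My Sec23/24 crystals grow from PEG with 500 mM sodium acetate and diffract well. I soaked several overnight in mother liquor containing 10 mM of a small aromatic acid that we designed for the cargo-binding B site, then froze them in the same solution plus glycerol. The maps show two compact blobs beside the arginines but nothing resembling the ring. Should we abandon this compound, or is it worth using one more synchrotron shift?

Maps like these can arise when acetate from the mother liquor occupies the B-site arginines that recognize ligand and export-signal carboxylates. Yours outnumbers the compound fiftyfold, and the blobs may well be two acetates.

Try again in chloride. Transfer crystals stepwise into mother liquor with NaCl replacing sodium acetate, holding pH with a non-carboxylate buffer. Wash them, then soak and cryoprotect without acetate, including in the compound stock. Collect a compound-free control balanced with NaCl. Acetate's affinity is unknown, so success is not assured; compare maps from both salts, with and without compound, before deciding.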